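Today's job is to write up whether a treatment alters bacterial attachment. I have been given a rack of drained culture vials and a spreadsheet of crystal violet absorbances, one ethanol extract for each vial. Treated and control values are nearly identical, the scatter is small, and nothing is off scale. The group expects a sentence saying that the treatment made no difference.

These numbers only describe dye that came off. If treated layers grip it harder, a real increase could still be on the glass, however good the replicates are. I will refill every original vial, even the colorless ones, with 10% acetic acid, matching the ethanol volume. After an hour I will read that at 570 nm against acid, then compare the groups on both fractions. Until then, my sentence can say only that ethanol-extractable dye did not detectably differ.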